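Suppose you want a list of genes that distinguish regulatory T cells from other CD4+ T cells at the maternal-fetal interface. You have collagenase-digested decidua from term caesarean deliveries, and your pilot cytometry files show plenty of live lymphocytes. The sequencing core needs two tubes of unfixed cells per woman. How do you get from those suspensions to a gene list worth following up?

Your gene list is largely decided at the sorter. Collect Tregs as CD25-high CD26-low, because some decidual Tregs carry CD127 and the familiar CD127-low gate, though right for blood, discards them. For the comparator, leave a gap and take all CD25-low/intermediate cells. Keep the PD-1-high ones, which are probably conventional effectors. Without them, shared activation genes can look Treg-specific. Laboratories report mixed results here, so before sequencing, stain spare cells for FOXP3 and Helios and see which Treg gate captures more double-positive cells at acceptable purity.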